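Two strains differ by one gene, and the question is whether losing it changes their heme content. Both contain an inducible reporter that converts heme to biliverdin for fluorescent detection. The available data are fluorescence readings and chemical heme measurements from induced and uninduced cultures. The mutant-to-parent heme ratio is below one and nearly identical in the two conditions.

Measure heme chemically in both genotypes without the reporter before attributing anything to the gene. The reason follows from what each ratio contains.

Write R for mutant heme divided by parent heme. Let d be the deletion's own effect on log heme, and let c be the extra difference produced when the strains respond unequally to a heme-consuming construct. Then:

log R(induced) = d + c(on)

log R(uninduced) = d + c(off)

Matching ratios establish only that c(on) is close to c(off). Since promoters leak, neither term has to be zero. Both could be negative enough to conceal a positive d, however accurate the assay. Only removing the reporter gives

log R(absent) = d.

Accordingly, culture all three conditions together with identical medium, heme supply and harvest time, and normalize heme to biomass. Obtain each c by subtracting log R(absent), with confidence intervals from biological replicates. Verify d by pyridine hemochrome and by porphyrin fluorescence with an unheated blank subtracted. How often the sign flips is unknown, so d must be measured.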